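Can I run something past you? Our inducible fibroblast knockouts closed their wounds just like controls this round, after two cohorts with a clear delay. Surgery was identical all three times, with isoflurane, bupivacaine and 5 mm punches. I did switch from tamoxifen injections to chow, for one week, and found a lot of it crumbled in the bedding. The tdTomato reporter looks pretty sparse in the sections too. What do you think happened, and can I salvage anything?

Most likely the mice didn't eat enough tamoxifen, so the gene was never deleted in most fibroblasts. The crumbled chow and sparse tdTomato both point that way. Mice often avoid this diet at first, and one week is short even when they eat it. Your surgery was unchanged, so this round doesn't undermine the earlier two.

To confirm it, count tdTomato-positive cells as a fraction of PDGFRα-positive fibroblasts, alongside sections from an injected cohort. Then check the target itself by recombination PCR or staining, since the reporter often recombines more readily than a floxed gene and can overstate deletion. Recheck genotypes while you have the DNA out.

What you can salvage depends on what's left:

- The closure data can be reported as a failed induction, excluded on recombination grounds and kept separate from the other cohorts.
- If labelling varies between mice, plot it against closure as an exploratory check.
- Sparsely labelled sections are useful for seeing fibroblast shape and position, though you can't assume that red cells are knockouts.
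- Any unwounded mice can be reinduced by injection. Rewounding the others needs approval and gives a less clean comparison.

For the next cohort, go back to exactly the injection schedule and washout that worked. A typical course is 75 mg/kg intraperitoneally in corn oil daily for five days, followed by one to two weeks before wounding, with controls dosed too. Gavage is a good alternative if injections were the problem. If you need chow, allow two to four weeks, offer it as a fresh sweetened mash and monitor weights closely.

Whichever route you use, check an ear punch for tdTomato before surgery, so you catch a poor induction while you can still redose.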